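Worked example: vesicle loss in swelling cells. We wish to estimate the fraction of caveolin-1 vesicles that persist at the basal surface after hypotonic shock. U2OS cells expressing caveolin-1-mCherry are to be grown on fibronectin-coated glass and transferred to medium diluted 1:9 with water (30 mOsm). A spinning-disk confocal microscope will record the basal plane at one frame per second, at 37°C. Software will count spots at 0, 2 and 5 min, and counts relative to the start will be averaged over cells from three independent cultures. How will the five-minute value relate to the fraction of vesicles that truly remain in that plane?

Your software counts mCherry spots that stand out from the local background, so a vesicle can vanish from the count by dimming as well as by dispersing or leaving the plane. Bleaching is the obvious candidate, since five minutes means about 300 exposures. At ordinary spinning-disk settings, I would roughly expect an intensity loss of 10–20%. Each spot contains many tagged caveolins, however, so it fades gradually, and only those already near threshold will drop out. To mimic a large loss, bleaching would have to remove much of the typical spot's margin above threshold. If no vesicles were lost at all, you would most likely see slightly dimmer spots and a nearly flat count.

Swelling or the medium change could also shift the focus. The basal membrane is anchored to fibronectin-coated glass, though, and most expansion is upward. A shift large enough to matter would blur the whole footprint and be apparent in the movie. Vesicles that really move out of the plane are correctly scored as lost under your definition.

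Your five-minute value should therefore be close to the true fraction in that plane, perhaps a little low because the dimmest spots are missed. An isotonic medium change imaged identically will put a number on that small bias. Report the value as net basal vesicle number relative to the start, since counts include any new arrivals and do not follow individual vesicles.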